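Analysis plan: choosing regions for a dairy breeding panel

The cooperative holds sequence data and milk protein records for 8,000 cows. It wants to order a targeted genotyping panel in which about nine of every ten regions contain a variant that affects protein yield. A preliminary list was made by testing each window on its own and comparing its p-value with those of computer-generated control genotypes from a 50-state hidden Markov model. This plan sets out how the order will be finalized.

The preliminary list will be regenerated before purchase. Hidden Markov knockoffs combined with marginal tests can exceed the requested false discovery rate, and restricting the panel to common alleles would offer no protection.

We will generate five sequential regression knockoff sets jointly. After tightly linked variants are clustered, each dosage will be regressed on correlated neighbors outside its cluster and their existing knockoffs, and shuffled residuals will be added to the predictions. Real and knockoff windows will receive identical ancestry-adjusted tests and be filtered at a target of 0.10.

Approval will depend on validating the generator and test as a pair, because performance in simulations elsewhere does not establish performance in related cattle. We will assign realistic effects to known variants in these cows to create 500 traits and analyze each in full. The share of selected windows lacking a causal variant will be averaged, with zero entered for empty selections. We will repeat this at several distance tolerances to distinguish near misses from remote errors.

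The order will proceed if the strict average is at most 0.10. Otherwise, the cooperative will receive the simulated rate before committing funds.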